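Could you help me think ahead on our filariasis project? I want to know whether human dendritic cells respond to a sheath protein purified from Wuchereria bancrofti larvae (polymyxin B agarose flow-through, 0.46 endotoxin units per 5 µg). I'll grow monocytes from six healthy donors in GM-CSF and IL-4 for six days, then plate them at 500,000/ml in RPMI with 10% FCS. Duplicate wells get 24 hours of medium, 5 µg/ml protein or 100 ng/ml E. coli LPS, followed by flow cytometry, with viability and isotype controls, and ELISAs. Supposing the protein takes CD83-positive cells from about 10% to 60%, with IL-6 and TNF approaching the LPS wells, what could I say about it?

A rise in CD83 with strong IL-6 and TNF secretion is just what LPS produces, so the first thing to weigh is whether leftover endotoxin could be responsible. Polymyxin B treatment doesn't guarantee complete removal, but you have measured what remains. At 5 µg/ml of protein, the wells will contain 0.46 endotoxin units per ml. Using the rough conversion of 10 units per nanogram, that is about 0.05 ng/ml of LPS, some 2,000-fold below your positive control.

That ratio alone isn't enough, because 100 ng/ml is a saturating dose and considerably less would still work. What matters is where 0.05 ng/ml falls on the dose-response curve. Monocytes can respond to such traces, but six days in GM-CSF and IL-4 strips away much of their surface CD14 and leaves them less sensitive. Even with serum present, strong maturation of these dendritic cells generally takes something in the nanogram per ml range. Your residue is around the bottom of the curve. It might add a little cytokine in a sensitive donor, but it is not a credible explanation for 60% CD83-positive cells together with cytokine levels approaching those from saturating LPS.

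The medium wells account for spontaneous maturation and anything in the serum, while the viability and isotype controls cover dying cells and nonspecific staining. Average the duplicates and compare protein with medium within each donor, so that your sample size is six.

If the pattern holds across donors, you could say that the purified sheath protein activates human monocyte-derived dendritic cells in vitro. At 5 µg/ml for 24 hours, it drives maturation, with a roughly sixfold rise in CD83-positive cells, and induces IL-6 and TNF at levels approaching those from LPS, a response too large to attribute to the measured endotoxin.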